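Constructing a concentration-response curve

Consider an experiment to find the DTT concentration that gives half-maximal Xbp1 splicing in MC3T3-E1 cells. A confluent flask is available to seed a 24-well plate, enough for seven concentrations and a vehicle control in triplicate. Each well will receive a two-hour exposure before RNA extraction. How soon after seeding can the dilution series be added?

Add the DTT a full day after seeding. Replating alone, with or without trypsin, induces substantial Xbp1 splicing as MC3T3-E1 cells attach and spread. This peaks at approximately 6 hours and subsides to baseline by 24 hours. Dosing as soon as the cells adhere therefore raises the bottom of the curve, and since the spliced fraction cannot exceed 1, less range remains for DTT. Vehicle wells expose that raised floor but do not lower it. Seed the whole plate together, allow 24 hours, and only then begin the two-hour exposures.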